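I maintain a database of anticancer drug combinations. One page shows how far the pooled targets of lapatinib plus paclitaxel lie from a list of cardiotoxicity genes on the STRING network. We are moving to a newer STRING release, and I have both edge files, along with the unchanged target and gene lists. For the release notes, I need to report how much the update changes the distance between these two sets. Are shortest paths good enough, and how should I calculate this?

Best answer: Yes, ordinary shortest-path separation will do the job.

It causes trouble when people use it to rank different combinations by risk. Synergistic pairs without interaction warnings tend to sit closer to both disease and toxicity genes than antagonistic pairs with warnings, possibly because their targets are more numerous or more central, though that explanation is untested. For such a ranking, a random walk with restart followed by enrichment distinguishes benefit from harm better, although heart and nerve toxicity can still come out backwards.

You have one fixed target list, and you are reporting what a change of network does to its distance. Nothing is being inferred about safety, so go ahead as follows.

1. Map both lists to protein identifiers in each release. Call the pooled targets A and the cardiotoxicity genes B.
2. Apply the same confidence filter to both files, such as a score above 400, and treat the edges as unweighted.
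3. Take the largest connected component of each network. Use the members of A and B present in both, and list any you drop.
4. For each protein in A, find the distance to the nearest other member of A, and average these to get d_AA. Repeat within B to get d_BB.
5. For every protein in each set, find the distance to the nearest member of the opposite set, counting shared proteins as zero. The mean is d_AB.
6. Calculate s = d_AB − (d_AA + d_BB)/2 for each release, and subtract the old value from the new.

Publish the three component distances too, because s can rise simply when one set becomes more tightly connected internally. A fall in s means that the two sets overlap more in the updated network, and your release notes can say exactly that.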